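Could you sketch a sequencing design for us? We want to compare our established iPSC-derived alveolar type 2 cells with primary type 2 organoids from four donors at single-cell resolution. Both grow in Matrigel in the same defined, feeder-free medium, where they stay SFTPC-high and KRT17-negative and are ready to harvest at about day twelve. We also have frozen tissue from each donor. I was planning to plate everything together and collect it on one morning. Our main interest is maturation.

Go ahead with one plating day and identical conditions. Matching becomes a problem when primary cells need MRC5 fibroblasts, which can lower SFTPC and induce a KRT17-positive transitional state in iPSC-derived cells. Your populations already keep their identity in a shared medium without feeders, and they are ready at the same time.

1. Plate replicate cultures at your usual densities, using the same Matrigel lot, format and feeding schedule.
2. Harvest on day twelve. That morning, isolate uncultured type 2 cells from the frozen tissue too, because culture itself reduces maturation and immune gene expression.
3. Sort live cells from the cultures without selecting for SFTPC, and balance cell sources across capture runs.
4. Confirm identity, then compare samples by Pearson correlation across about 3,000 variable genes.
5. Score maturation within each cell cycle phase, since proliferating cells tend to score lower.

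Show each donor separately so that readers can judge the gap against normal donor variation, and limit your conclusions to the iPSC line you used.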